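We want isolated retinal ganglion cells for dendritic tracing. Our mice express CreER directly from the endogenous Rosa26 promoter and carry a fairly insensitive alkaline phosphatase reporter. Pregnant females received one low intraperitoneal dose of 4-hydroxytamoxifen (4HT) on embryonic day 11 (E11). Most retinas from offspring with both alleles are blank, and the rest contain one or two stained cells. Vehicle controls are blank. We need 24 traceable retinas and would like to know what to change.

Begin with what must happen for a cell to be stained. Its lineage must express CreER, and that CreER must recombine the reporter. For n target cells, the expected count is roughly n × f × r, where f is the fraction descended from cells expressing CreER at injection and r is the chance of recombination in those cells. The 4HT dose changes r alone.

Low counts could therefore come from either factor. When CreER depends on a Tet-responsive promoter, f can fall almost to zero if the promoter sits idle in early development, probably through epigenetic silencing. Extra 4HT then achieves little, and doxycycline has to begin around E2–E4.

Here, however, the Rosa26 promoter drives CreER directly. It is broadly active without an inducer, so f should be high and there is no doxycycline window to meet. A low dose acting on an insensitive reporter makes r small. Ordinary dose titration is the right response.

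1. Keep the injection at E11, and hold the staining procedure and collection age constant.
2. Test the present dose and two or three higher ones, in roughly threefold steps, within the limits of your animal protocol. Use several litters and watch for pregnancy loss.
3. Retain vehicle controls, since CreER can act without drug. Your blank controls suggest little background with this reporter.
4. Score each retina as blank, sparse (1–50 cells), or denser, and note whether the arbors overlap.
5. Choose the dose that gives the largest fraction, p, of traceable retinas.
6. Calculate the collection size. Since M retinas yield about M × p usable ones, you need at least 24/p. If p is one half, collect at least 48.

Repeat the titration if you change reporters, because a much more sensitive one may be labeled heavily even without 4HT.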